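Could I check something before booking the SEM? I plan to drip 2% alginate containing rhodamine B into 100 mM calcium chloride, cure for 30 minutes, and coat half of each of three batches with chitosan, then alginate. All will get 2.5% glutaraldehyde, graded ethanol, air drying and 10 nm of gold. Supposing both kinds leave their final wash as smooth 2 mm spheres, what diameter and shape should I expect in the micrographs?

The main thing to consider is that these beads are roughly 97–98% water, and the SEM will see what remains once it has gone. Glutaraldehyde crosslinks the amines of chitosan, but alginate has none, so the core is essentially unfixed. Ethanol will contract the gel, and surface tension during air drying will collapse it further.

For the diameter to stay within 10% of its wet value, a bead would have to keep nearly three quarters of its volume. With only 2–3% solids, complete collapse would leave roughly 0.5–0.6 mm, or somewhat more if pores survive. The thin coating is unlikely to prevent this, and will more probably buckle as the core shrinks beneath it. The gold adds nothing appreciable.

I would expect beads roughly 0.6–1 mm across, still rounded but wrinkled or dented, and often flattened where they rested. The coated ones may be more folded or cracked, but such differences could reflect how they dry. Measure size and shape by light microscopy in the final wash, and label the SEM images as dried beads. Critical point drying would reduce collapse, though not the shrinkage in ethanol, so use cryo-SEM or environmental SEM if you need something closer to the hydrated surface.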